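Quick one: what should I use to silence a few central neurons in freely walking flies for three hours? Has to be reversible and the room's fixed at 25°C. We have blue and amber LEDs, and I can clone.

I'd use GtACR2 with your blue LEDs, provided a pilot shows that silencing holds for three hours. UAS stocks already exist, it works at 25°C, and brief inhibition reverses within seconds. The catch is that prolonged opening can shift chloride gradients, while blue light penetrates cuticle poorly and affects behavior itself.

1. Feed adults 0.5 to 1 mM all-trans-retinal for three days in darkness, and record under infrared.
2. At about 470 nm, try roughly 10, 30 and 100 µW/mm², measured at the arena floor. Use the lowest intensity that works, starting with continuous light because the channel closes quickly between pulses.
3. Pilot the full three hours, scoring the effect early, midway and late, then follow recovery for an hour. Watch for activation at onset and rebound afterward. If your neurons have no known behavioral readout, you'll need physiology to trust a negative result.
4. Give both parental controls and no-retinal siblings identical light at the same time of day. If your flies differ from controls before illumination, exclude stray light, then try lower expression. Check arena temperature, and supply sucrose agar so that thirst and hunger don't build up.

If blue light disturbs the behavior or can't reach the cells, use GtACR1 with inexpensive green LEDs near 525 nm. That would be my first choice if you can buy them. Amber near 590 nm is well off its peak and needs considerably more power.

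If chloride conductance excites your neurons or inhibition fades, try a potassium-selective channel such as blue-sensitive WiChR, with the same pilot.

If the flies must walk mostly in darkness, cloning a bistable channel such as SwiChR++ or Aion becomes worthwhile. Blue opens it and amber closes it, but it needs refresher pulses, initially every 30 to 60 seconds (every few minutes for Aion), and is less proven in adult flies. For Aion with trafficking and ER export signals, start at 5xUAS, since 20xUAS can impair unlit behavior, at least in larvae. Allow about three months to make the line.

Temperature-sensitive shibire and GAL80ts-controlled Kir2.1 both need about 30°C, so they're out unless you heat the arena itself, in which case shibire is the one that reverses quickly.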